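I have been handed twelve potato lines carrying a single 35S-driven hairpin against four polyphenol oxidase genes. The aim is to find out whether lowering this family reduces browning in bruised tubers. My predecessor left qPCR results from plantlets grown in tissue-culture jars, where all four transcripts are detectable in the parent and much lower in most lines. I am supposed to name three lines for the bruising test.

These numbers come from plantlets in jars, while browning will be scored in soil-grown tubers. I can't assume that the knockdown transfers, even with 35S. In some fungi, targets of a constitutive multi-gene construct escape or overshoot wild type when growth conditions change. That evidence is slim and may not extend to potato, so I will check in tubers before discarding anything.

First I need a time course in parental tubers, before and after bruising, to catch each gene's rise. Then I will sample all twelve lines, the parent and an empty-vector line at the informative times, using at least three plants each and the planned storage conditions.

Each target and untargeted paralog gets its own primers, outside the hairpin fragments. After checking efficiencies and reference stability, I will calculate 2^(−ΔΔCq) against identically treated parental tubers.

I will choose gene by gene, watching the abundant transcripts most closely. A gene that escapes everywhere means a new construct or a narrower claim. During the bruising test, I will repeat the qPCR, assay oxidase activity and look for agreement among lines.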